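Even in seven molar urea, a little salt lets some guanine-rich DNA fold. The compact, uncut strands run alongside shorter cleavage products, so someone selecting self-cleaving DNA from a gel can collect molecules that never cut anything.

On native gels, folding can mislead the other way. Certain single DNA strands, folded into quadruplexes, run slowly enough to join assemblies of several strands, and get counted among them. In both cases, one position houses different molecules.

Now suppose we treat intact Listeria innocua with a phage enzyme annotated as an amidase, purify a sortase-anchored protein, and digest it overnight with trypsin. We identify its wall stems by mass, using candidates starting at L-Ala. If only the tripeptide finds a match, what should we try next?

Mass is our gel position, and whatever lands there inherits the expected name. A tetrapeptide without its first alanine weighs exactly what that tripeptide does, so even our one success could be misdrawn. Unlike folds, these isomers won't yield to heating or dilution.

In intact C. difficile, the presumed amidase CD27L can release stems starting at D-Glu, with alanine last. What trims them is unknown, and for Listeria it's only a suspicion. So search again, subtracting 71.037 Da per stem, and fragment the match. An untrimmed tripeptide should lose 71.037 and 200.080 Da. If several ions instead show Glu leaving while alanine stays, together with an 89.048 Da loss, draw Glu first and alanine last.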